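A selection gel is meant to separate DNA that has cut itself from DNA that has not. With salt carried into the sample, however, some intact guanine-rich strands fold compactly and run beside the shorter product. They are harvested as catalysts, and activity is overestimated.

Size exclusion is similarly meant to deliver a pure antibody fragment. When the starting material is bovine plasma, a light-chain species of similar size emerges within the product peak and is pooled with it. Both methods mistake travelling together for being the same substance.

**Worked case**

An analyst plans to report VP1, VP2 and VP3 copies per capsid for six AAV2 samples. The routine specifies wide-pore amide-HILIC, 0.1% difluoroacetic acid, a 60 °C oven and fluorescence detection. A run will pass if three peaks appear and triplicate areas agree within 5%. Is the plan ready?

Travel time alone identifies these proteins too. VP1 elutes just ahead of VP2, and heat, like the salt in the DNA sample, lets one species intrude on the other's position, here by weakening retention. VP1 signal is then integrated as VP2. The ratio can be halved and the ranking inverted while both acceptance criteria are met.

The plan needs a column temperature near 25 °C and a criterion for VP1/VP2 resolution. Before the series, run one sample at 25, 45 and 60 °C. Falling VP1 and rising VP2, with a nearly constant sum, indicate overlap. Confirm nearly baseline separation, acceptable recovery and low carryover at 25 °C, then run all six samples there.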